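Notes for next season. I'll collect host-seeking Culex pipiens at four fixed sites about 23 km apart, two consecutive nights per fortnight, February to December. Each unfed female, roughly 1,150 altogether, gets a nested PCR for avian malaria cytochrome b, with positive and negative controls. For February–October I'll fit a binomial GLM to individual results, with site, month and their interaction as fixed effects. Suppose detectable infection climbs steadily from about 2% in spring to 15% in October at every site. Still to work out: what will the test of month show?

Following the parasite from bird to spreadsheet, I see little that would erase your trend. Unfed females carry no fresh blood meal to contribute stray parasite DNA, and your assumed rates already allow for extraction and PCR losses.

Repeated catches at a site could be correlated if mosquitoes share infected birds. However, each female is tested once, site is in the model, and each nightly catch averages only a handful of insects. With roughly seven per catch and a within-catch correlation of 0.02, variance would rise by only about 12%. Nor would the trend be spurious, since you have stipulated that it is real.

Sparse cells need a little more care. Your 36 site-month combinations average about 30 females at most, so several spring cells will contain no positives. That makes individual coefficients and their Wald tests unstable, but a likelihood-ratio test of month remains usable.

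You should most likely find a clearly significant month effect, with prevalence rising towards October and no convincing interaction. As a rough estimate, a thousand reasonably spread females would give a chi-square of 25–35 on eight degrees of freedom, although thin spring and autumn catches would lower it. Obtain this by comparing site plus month against site alone, and test the interaction separately.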